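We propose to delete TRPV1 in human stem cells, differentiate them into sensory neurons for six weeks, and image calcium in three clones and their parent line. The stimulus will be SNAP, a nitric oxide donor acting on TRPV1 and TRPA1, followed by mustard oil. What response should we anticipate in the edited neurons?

Review. The forecast depends on a deletion removing just one function, yet what is cut often sustains something else. Fungal proteins shorn of a predicted secretion signal can escape recognition by plant receptors, possibly through lost stability. Should TRPA1 be the extra loss here, responses will fall too far and TRPV1 will seem responsible for them all.

In mouse cultures, TRPV1 deletion can remove nearly all TRPA1-mediated SNAP responses, which acute blockade largely retains, without abolishing mustard oil responses. Evidence is limited and labs' findings are mixed, so treat collapse in human cells as a possibility to test. Compare counts and amplitudes in edited neurons with parental neurons given the TRPV1 antagonist BCTC, 1 µM, three minutes beforehand. If editing removes more, try restoring responses with ten minutes of 100 µM forskolin plus 50 µM m-3M3FBS.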